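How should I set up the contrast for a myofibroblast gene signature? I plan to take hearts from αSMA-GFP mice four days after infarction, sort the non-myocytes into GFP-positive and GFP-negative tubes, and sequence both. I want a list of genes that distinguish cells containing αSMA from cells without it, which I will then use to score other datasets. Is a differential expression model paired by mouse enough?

Most people would confirm αSMA in the GFP-positive tube and run the paired model. That check will pass, but the contrast will be mislabelled. In αSMA-GFP hearts four days after infarction, most GFP-positive cells contain αSMA, yet about four in five αSMA-positive cells lack GFP. Your reference tube would receive most of the cells you want to describe, and pairing cannot correct that.

Your check measures purity, the share of GFP-positive cells with αSMA. You also depend on capture, the share of αSMA-positive cells with GFP. The missed cells might be vascular mural cells, which could leave GFP-negative fibroblasts a valid reference, or they might be cells whose GFP lags behind the protein.

Either way, harvesting at day 10 works, because both measures are high by then. You give up the early biology. Digest the ventricles, exclude dead cells with 7AAD, set GFP background with uninjured fibroblasts, and sort. Stain a portion of the negative tube, expecting little αSMA, and once you see that, run your paired model and publish it as a day 10 signature.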